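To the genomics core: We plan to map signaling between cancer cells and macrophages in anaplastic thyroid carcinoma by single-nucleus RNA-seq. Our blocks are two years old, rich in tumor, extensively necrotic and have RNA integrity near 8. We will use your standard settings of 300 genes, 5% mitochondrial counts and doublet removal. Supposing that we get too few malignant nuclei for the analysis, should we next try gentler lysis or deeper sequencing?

Both options assume that the nuclei never reached your data, but you would be counting them after an automatic exclusion step. Whenever admission depends on a trait that one real group lacks, that group looks scarce however well it was collected. Food microbiologists can lose a factory's dominant Listeria innocua strain this way. They culture it successfully, then omit it because it gives only one of two required DNA fingerprints.

Your equivalent requirement is the 5% setting, given how much of the tissue was dying. You could sequence plenty of cancer nuclei, delete them, and spend another block looking for them. Macrophages from the same regions could disappear too.

In necrotic anaplastic tumors, a high mitochondrial fraction can record death in the patient even when RNA is good, and the affected profiles can include much of the malignant compartment. Your first move should therefore be to reanalyze the same reads with a ceiling of about 50%, leaving the other filters alone. Regress out mitochondrial percentage during normalization, then subcluster any high group that persists and check its markers and inferred copy number. Save adjacent sections now for cleaved caspase-3, an apoptosis marker whose presence would show that cells were dying before isolation. Retain the populations that this evidence supports, and run your signaling analysis with and without them.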